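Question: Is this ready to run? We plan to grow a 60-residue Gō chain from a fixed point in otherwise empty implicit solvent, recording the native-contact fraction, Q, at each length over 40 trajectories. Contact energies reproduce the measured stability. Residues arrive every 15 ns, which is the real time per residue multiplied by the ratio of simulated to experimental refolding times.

Best answer: People will object that 15 ns leaves too little time to fold, but your scaling preserves the balance between growth and folding.

Rapid addition does call to mind another problem. When material enters a confined space faster than it leaves, it accumulates. In ribosome tunnel simulations, overly fast growth can raise Q, apparently because residues bunch up before they can diffuse out, and that can pass for early folding.

That explanation needs walls, though, and your chain grows into empty solvent. There is no channel that older residues must clear, so there is no escape time for your interval to accommodate. Keep the 15 ns, run the 40 trajectories independently, and report mean Q with its uncertainty at each length.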